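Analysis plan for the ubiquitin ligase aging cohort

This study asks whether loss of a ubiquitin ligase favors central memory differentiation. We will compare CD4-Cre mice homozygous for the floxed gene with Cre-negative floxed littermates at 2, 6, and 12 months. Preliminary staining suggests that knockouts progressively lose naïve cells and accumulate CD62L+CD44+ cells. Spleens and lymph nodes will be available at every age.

The primary analysis will establish which cells are mutant, because rare undeleted cells can expand during lymphopenia and produce this same staining pattern.

At each age, we will count and sort naïve, CD62L−CD44+, and CD62L+CD44+ cells from both CD4 and CD8 lineages. All six fractions will undergo genomic PCR for floxed and deleted alleles, even where frequencies look normal. How often escapees take over is unknown across genes, so no fraction will be presumed deleted.

Fractions yielding both products will undergo floxed-exon qPCR, normalized to an unaffected locus and to littermate control cells, giving r = 2^(−ΔΔCt). For a subset of N cells, we will report between N × [1 − min(2r, 1)] and N × (1 − r) mutants.

A CD44-high population that retains the gene will be reported as compensatory outgrowth following mutant loss, with no inference about memory differentiation. A fully deleted population will prompt tests of altered differentiation versus homeostatic expansion. Ungenotyped populations will be described by their markers only. Follow-up assays of persistence and division will use young subsets with verified deletion.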